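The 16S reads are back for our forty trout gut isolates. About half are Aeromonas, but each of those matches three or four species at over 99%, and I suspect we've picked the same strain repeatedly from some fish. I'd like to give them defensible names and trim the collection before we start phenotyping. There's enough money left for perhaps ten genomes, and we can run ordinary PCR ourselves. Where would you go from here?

I'd fingerprint all forty, sequence a housekeeping gene from the distinct Aeromonas, and only then choose genomes. 16S is too conserved to separate Aeromonas species.

- Purify and freeze everything first, at −80 °C in 20% glycerol.
- Run ERIC-PCR or BOX-PCR with equal amounts of purified DNA, about 50 ng per reaction. Put each fish's isolates on one gel, with a duplicate extraction to show how much identical strains vary. Settle close calls with the other method.
- Keep one isolate per pattern per fish. Matches across fish may be widespread colonisers, so record those.
- Sanger sequence gyrB in both directions, adding rpoD for ambiguous cases. Build a tree with type strains, since many GenBank Aeromonas entries are misnamed.
- Spend the remainder on genomes covering your main phenotyping candidates and anything unplaced. Illumina at about 50-fold coverage is enough.

Compare genomes with type strains using FastANI and the free TYGS server. Around 96% ANI or above, with at least 70% digital DNA hybridisation, supports a species name. Report unresolved isolates as Aeromonas sp.

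If the fingerprints won't reproduce, sequence gyrB from all twenty and keep one per sequence per fish. That can merge distinct strains, so also retain any that differ in haemolysis or colony appearance.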